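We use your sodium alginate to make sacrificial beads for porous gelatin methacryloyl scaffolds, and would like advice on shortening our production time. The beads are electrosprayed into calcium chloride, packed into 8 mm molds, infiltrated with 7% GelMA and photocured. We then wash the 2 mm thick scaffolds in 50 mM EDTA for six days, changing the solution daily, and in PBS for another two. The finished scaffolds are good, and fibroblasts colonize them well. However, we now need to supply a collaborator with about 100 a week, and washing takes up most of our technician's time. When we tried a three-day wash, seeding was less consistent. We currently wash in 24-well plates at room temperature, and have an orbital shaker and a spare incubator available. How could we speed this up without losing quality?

I would move the scaffolds into a large, shaken bath at 37 °C. A well holds only a milliliter or two, so released alginate builds up around the scaffold, whereas a bath keeps it clearing and replaces 100 pipetting steps with one pour. Aim for two to three days in EDTA and one in PBS, starting as follows.

1. Put 25 scaffolds in each of four sterile 500 mL bottles with 250 mL of 50 mM EDTA. Check that the pH is 7.4 to 8, since unadjusted disodium EDTA is acidic and works less well.
2. Shake in the incubator at about 60 to 80 rpm, just enough to keep the discs moving. If the shaker is not rated for incubator use, shake at room temperature and allow an extra day or so.
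3. Change the solution after two to three hours, then daily. Pouring through a sterile mesh saves handling the discs.
4. Wash in the same volume of calcium- and magnesium-free PBS, with four changes over 24 hours. Calcium at this stage could gel any remaining alginate.
5. Equilibrate in culture medium for a few hours or overnight, and replace it before seeding.

Your three-day wash most likely left alginate in the central pores, although EDTA carryover could also explain it if you shortened the PBS stage. To find the shortest safe time, pull five scaffolds after one, two and three days, rinse them fully, and compare them with your standard product. Check cut sections with Alcian blue at pH 2.5 against a bead-free GelMA control, then compare 24-hour attachment, including the variation between scaffolds. Adopt the first time that matches, plus half a day.

If the centers still clear slowly, try shortening the alginate chains. EDTA only removes the calcium, and even a low-viscosity grade can be long enough to stay trapped in GelMA. Stir a covered 20 mg/mL solution at 80 °C for three days, dialyze against water (3.5 kDa cutoff) and freeze-dry it as a stock, though you will need to retune the electrospray. This may not help in every scaffold, so first compare a small batch with your current beads, using the same stain or fluorescein-labeled alginate.

Even if you keep the six-day wash, overlapping weekly batches in bottles will meet the order with far less labor.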